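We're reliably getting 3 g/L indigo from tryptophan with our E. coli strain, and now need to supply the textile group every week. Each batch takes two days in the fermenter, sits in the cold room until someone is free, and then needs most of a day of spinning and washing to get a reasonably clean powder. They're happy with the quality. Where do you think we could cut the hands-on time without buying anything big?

I would let the cold room wait do the first separation. Drain each batch into a tall vessel, leave it overnight, and siphon off the liquid. Indigo is denser than cells, so if it has formed decent clumps, you will have only a small sludge to wash. Try a litre in a measuring cylinder first, checking how much blue stays suspended.

Washes can work the same way: add water, stir, walk away and decant, keeping the centrifuge for one final spin. Start on harvest day, because ageing cells lyse and make everything slimy. Resuspending hard pellets often takes the most effort, so spin only as hard as necessary and use a stick blender in a covered vessel.

If settling is poor, try heating a sample to 70 to 80 °C for half an hour to clump the solids. This also brings down biomass, so follow with a warm wash in 0.1 M NaOH, which removes much of it and leaves indigo insoluble, then rinse with water. If that doesn't help, keep the first spin and see whether that alkaline wash can replace several of your current ones.

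Also ask whether the textile group would take paste with a measured solids content. It saves drying and grinding, and wets more easily in the vat. Have them dye a comparison swatch before you switch.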